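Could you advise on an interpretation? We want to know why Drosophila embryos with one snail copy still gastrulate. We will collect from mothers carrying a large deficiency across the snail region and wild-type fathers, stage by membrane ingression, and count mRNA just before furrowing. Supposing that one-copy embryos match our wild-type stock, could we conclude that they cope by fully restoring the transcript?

Your conclusion would hang on a single deletion whose other consequences go unmeasured. Whenever one change touches several functions, the favoured explanation collects credit for them all. Mutating a membrane protease's active site, for example, can seem to prove that cleavage matters when it has also destroyed protective binding to a partner.

Your favoured explanation is the embryo's response to a missing copy. But its mother is short of many genes, which probably alters the egg, and any balancer she carries could contribute. Deficiency mothers can elevate even zygotic snail mRNA enough to disguise partial compensation as complete. Equal counts would thus describe this cross only, and you might overlook that embryos can gastrulate with less transcript.

To support your claim, send the deficiency through each parent in parallel crosses. Compare the embryos that inherit it paternally with two-copy controls whose mothers have the same genotype, and base your conclusion on that ratio. Full restoration requires it to stay near one. Expect nearer three quarters, meaning that about half the shortfall is made up.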